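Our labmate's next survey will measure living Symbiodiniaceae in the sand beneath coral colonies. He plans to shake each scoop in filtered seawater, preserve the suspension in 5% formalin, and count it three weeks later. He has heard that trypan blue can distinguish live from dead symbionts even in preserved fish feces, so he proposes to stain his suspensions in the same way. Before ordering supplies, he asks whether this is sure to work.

The usual approach is to take only total counts from preserved material, since the fixative kills every cell. Its flaw is that it may discard recoverable information. In 10% formalin, Symbiodiniaceae that were alive when fixed remain golden-brown in trypan blue, and those already dead turn blue. However, sediment in 5% formalin lies outside those conditions, so success is not assured. He should check it as follows.

1. Prepare healthy symbionts, heat-killed symbionts, a 50:50 mixture of the two, and one fresh sand suspension. Divide each in half.
2. Stain one half of each immediately, unfixed, for five minutes with 0.16% trypan blue.
3. Fix the other halves in 5% formalin, recording volumes. Store them for three weeks under survey conditions, then stain them identically.
4. Before staining either set, homogenize for about five seconds, containing any formalin fumes. Pass the material through 120 µm and then 20 µm nylon mesh, and keep the filtrate.
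5. Make eight hemocytometer counts per preparation in brightfield with a 20× objective. Look for round cells of about 6–12 µm with visible organelles and a prominent pyrenoid or accumulation body, confirming at higher magnification.
6. Calculate brown/(brown + blue). The healthy and killed controls must separate clearly, and each fixed half must agree with its unfixed partner.

If both requirements are met, he can score the survey by dye, with fixed controls alongside. Brown-cell concentration multiplied by the total fixative and stain dilution then estimates the density alive at fixation in the original suspension. Suspensions without brown cells stay in the average as zeros, and repeated chamber counts are not independent replicates. Demonstrating growth would still require unfixed material.

Otherwise, he must measure viability fresh and take only total or intact counts from preserved sand. My recommendation is to complete this comparison before committing the survey to the dye.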